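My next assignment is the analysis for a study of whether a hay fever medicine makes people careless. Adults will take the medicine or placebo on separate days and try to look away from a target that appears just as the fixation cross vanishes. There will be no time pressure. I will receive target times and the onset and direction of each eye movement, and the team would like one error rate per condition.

The chance that an eye movement goes the right way can depend on how long after the target it starts. In urgent human tasks, accuracy drops below chance at roughly 100 ms and soon recovers. That shape isn't established for an unhurried, no-gap task like ours, where errors average about 200–250 ms and precede correct responses by around 100–130 ms. Still, if our accuracy rises with time, a medicine that only slows people could appear to make them more careful.

Because results vary by lab, I'll let our data choose the summary. I'll measure from target onset to first movement, leaving very fast responses in. A movement within 45° of the opposite location is correct, one within 45° of the target is an error, and others are reported separately. For each condition I'll plot correct / (correct + errors) in pooled, sliding 20 ms bins.

If nearly all responses sit on a plateau, the team gets its simple rates. If accuracy dips or climbs, I'll send the curves and count lapses only where each condition has levelled off.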